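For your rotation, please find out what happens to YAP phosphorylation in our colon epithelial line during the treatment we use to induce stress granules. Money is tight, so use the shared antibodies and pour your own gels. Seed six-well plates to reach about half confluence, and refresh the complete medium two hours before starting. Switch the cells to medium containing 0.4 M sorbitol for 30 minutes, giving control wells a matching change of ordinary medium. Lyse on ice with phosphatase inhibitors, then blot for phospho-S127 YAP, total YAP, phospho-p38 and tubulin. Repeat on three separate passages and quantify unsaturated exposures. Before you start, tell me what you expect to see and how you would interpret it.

I expect sorbitol to raise phospho-p38 strongly, with little change in total YAP or tubulin over 30 minutes. Half-confluent, recently fed cells should start with fairly low S127 phosphorylation, so there is room for an increase if shrinkage activates LATS. That is my prediction, though I hold it with only moderate confidence.

Fresh serum can itself drive YAP dephosphorylation, but the matching medium change accounts for that. Sorbitol also crowds the cytoplasm and could move YAP into poorly soluble condensates, although substantial loss during extraction should show up as less total YAP relative to tubulin. Neither possibility calls for more wells.

What worries me more is that osmotic stress activates other kinases, including NLK, which can phosphorylate YAP at S128. That residue lies within the epitope of a phospho-S127 antibody, and a second phosphate could hinder binding. I do not know whether our antibody tolerates it. If it does not, the band could stay flat or fade while S127 phosphorylation actually rises, and three passages would faithfully repeat the error. Phosphatase treatment would not settle this, since it removes both phosphates. S128 phosphorylation can also interfere with 14-3-3 binding, so even a stronger band would not establish that YAP is cytoplasmic or inactive.

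I will run the experiment as described and use leftover lysate for one extra blot against a distant LATS site, phospho-S397 YAP, borrowing an aliquot if it is not among the shared antibodies. If both signals rise relative to total YAP, I will report increased phosphorylation consistent with LATS activation, and if both fall, real dephosphorylation becomes likely. If S127 stays flat or falls while S397 rises, I will report S127 as unresolved, with epitope masking as a plausible cause.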